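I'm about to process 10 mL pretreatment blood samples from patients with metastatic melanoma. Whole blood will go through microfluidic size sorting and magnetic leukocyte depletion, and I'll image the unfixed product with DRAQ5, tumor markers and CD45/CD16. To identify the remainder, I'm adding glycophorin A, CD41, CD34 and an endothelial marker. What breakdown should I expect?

All four additions ask the same kind of question, namely what is on the object's outer membrane. Your enrichment, meanwhile, favors anything large that antibodies can't grip. Material with no outer membrane accumulates under such selection, and stays blank however long the antibody list grows.

The material here is bare nuclei, which DRAQ5 will present to you as cells of some elusive lineage. Their abundance can't be deduced, but as a rough guide from limited evidence, expect nearly half the background to be bare nuclei, a quarter leukocytes, a sixth erythroblasts and very little megakaryocytes. Individual patients can have many more erythroblasts. Your panel could well leave half the events unexplained.

I would replace CD34 and the endothelial marker with fluorescent concanavalin A, a lectin that binds the nuclear envelope. Intact cells can take some up on their surfaces, so titrate it against both those and isolated nuclei. After excluding tumor cells, count an event as a bare nucleus when it is above the lectin threshold and below those for CD45/CD16, glycophorin A and CD41, and verify in brightfield that cytoplasm is missing. With that class included, you can reasonably hope to assign over 90% of the background.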